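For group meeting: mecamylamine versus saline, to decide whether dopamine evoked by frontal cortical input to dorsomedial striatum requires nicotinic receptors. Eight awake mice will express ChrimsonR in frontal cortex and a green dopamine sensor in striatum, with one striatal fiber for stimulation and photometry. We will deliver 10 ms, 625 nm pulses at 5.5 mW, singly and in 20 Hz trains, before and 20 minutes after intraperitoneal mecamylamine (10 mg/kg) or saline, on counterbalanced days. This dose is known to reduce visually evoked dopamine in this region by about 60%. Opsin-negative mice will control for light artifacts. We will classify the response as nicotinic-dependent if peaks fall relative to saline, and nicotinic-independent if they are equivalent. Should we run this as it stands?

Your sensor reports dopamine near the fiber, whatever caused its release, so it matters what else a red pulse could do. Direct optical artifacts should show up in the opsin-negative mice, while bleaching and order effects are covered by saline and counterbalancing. The pulse also synchronizes cortical terminals in a way that natural input is unlikely to match. Since you would read equivalent peaks as independence, you need to know whether the injection blocks enough receptors under that drive. Your only support comes from a different stimulus, and a partial block might weaken a visual response while leaving enough receptors to carry an optogenetic one.

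You could not tell from the design whether this actually occurs. Experimental evidence, so far limited, indicates that this systemic dose can spare dopamine evoked from frontal terminals when local mecamylamine would lower it by roughly 60%. The explanation remains untested, but the consequence is that you could label a largely nicotinic response independent.

I would therefore replace the plain fiber with an optofluid cannula and base the classification on local delivery. After baseline stimulation, infuse 0.6 µL of mecamylamine at 2 µg/µL over ten minutes, then repeat the pulses and trains. Give the same mice identical saline infusions on counterbalanced days, because fluid alone can disturb the signal. Compare the fraction of each peak remaining under drug and saline, and treat any surviving response cautiously, since even a local block may be incomplete.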